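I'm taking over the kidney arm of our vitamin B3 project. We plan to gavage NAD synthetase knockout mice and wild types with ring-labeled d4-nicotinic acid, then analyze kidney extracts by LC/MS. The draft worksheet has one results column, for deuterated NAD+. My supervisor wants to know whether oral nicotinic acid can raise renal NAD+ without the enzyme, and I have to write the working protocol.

The usual approach is to treat deuterated NAD+ as the response, but that overlooks any added NAD+ without the tracer's ring. In the small intestine of such knockouts, the dose raises unlabeled NAD+. It isn't established whether kidney does the same, so my protocol has to detect either kind of rise. Above all, I need saline controls and absolute amounts.

1. I'll split each genotype into dosed and saline groups. The starting dose, given in saline, will be equimolar to 400 mg/kg nicotinamide riboside (NR). Kidneys get frozen at three hours.
2. I'll homogenize at 50 mg/mL in ice-cold 50% methanol, combine 600 µL with 600 µL chloroform and centrifuge for 10 minutes at 13,000×g and 4 °C. After a second round on the aqueous layer, I'll dry it, take it up in water and filter.
3. Standard curves will give me NAD+, NR, nicotinic acid riboside (NAR) and nicotinamide per mg of kidney. I'll cover M+0 to M+4, corrected for natural abundance, and count M+3 and M+4 NAD+ as labeled.
4. Within each genotype, I'll calculate Δ = mean(dosed) − mean(saline) and its confidence interval for unlabeled, labeled and total NAD+.

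Then I'll set Δtotal beside ΔM+0. If the total hasn't moved, I'll report no detectable expansion. If the rise is largely labeled, the original column is adequate.

If it is largely unlabeled, I'll report pool sizes and turn to the other metabolites. More labeled NAR and more unlabeled NR, with no label in nicotinamide, would support NAR trading its base for the animal's own nicotinamide. Otherwise I'll leave the route unassigned. BST1 can make that trade in vitro, but I'd credit it only if deleting it along with the synthetase abolished the rise.

I'll add the saline rows and the missing columns today, with Δtotal as the number my supervisor gets.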